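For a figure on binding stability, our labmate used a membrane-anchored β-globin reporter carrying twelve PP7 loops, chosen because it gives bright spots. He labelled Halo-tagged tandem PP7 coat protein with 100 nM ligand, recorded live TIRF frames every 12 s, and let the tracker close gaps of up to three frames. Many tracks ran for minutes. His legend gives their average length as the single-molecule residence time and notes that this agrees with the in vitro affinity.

These tracks show how long an RNA kept attracting protein. An individual tandem PP7 coat protein typically lasts only three or four seconds on a loop in cells, whatever its in vitro affinity suggests. Twelve continually refilled loops can stay bright throughout, and closing three-frame gaps stitches together yet more unrelated visitors. Reanalysis cannot recover single dwells from these movies.

He should repeat the experiment with one loop, about 1 nM ligand and 100 ms exposures spaced roughly 0.3 s apart. After marking on and off states with almost no gap closing, he should fit the on-time distribution, allowing for undetectably short events and cut-off tracks. A spot ending on a visible RNA counts as unbinding once he shows that stronger illumination hardly shortens visits while a weakened loop does. A small photophysical contribution may remain.

The bright reporter is still useful for showing recruitment. He can film it every 2 s for 5 min and report the share of mRNAs with at least one 8 s colocalisation, which should be nearly all.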